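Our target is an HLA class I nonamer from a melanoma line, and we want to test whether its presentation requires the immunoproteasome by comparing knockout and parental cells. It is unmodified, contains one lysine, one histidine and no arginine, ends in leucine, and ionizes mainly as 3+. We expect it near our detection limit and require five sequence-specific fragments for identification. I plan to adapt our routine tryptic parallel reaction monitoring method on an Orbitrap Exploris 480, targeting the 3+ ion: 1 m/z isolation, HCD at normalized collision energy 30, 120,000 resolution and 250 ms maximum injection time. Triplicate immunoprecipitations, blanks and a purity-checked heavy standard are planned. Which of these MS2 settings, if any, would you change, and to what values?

The method must isolate the precursor cleanly, collect enough ions, and divide them among at least five informative fragments.

Isolation looks sound. A heavy leucine or lysine shifts a 3+ precursor by at least 2 m/z, well outside a 1 m/z window, and the purity check and blanks address false light signal. The transient at 120,000 resolution lasts about 256 ms, so a 250 ms fill costs almost no extra time. Alternating light and heavy scans takes under 0.6 seconds, giving ample points across an ordinary chromatographic peak.

The collision energy has less support, since it is inherited from tryptic peptides. Those are typically 2+ ions with a C-terminal lysine or arginine that holds charge and favors a strong y series. This nonamer carries three protons on its amino terminus, lysine and histidine, with no arginine to sequester one. Charge repulsion in so short a chain should mobilize protons and make the backbone break easily. The instrument's charge correction helps, but takes no account of sequence. At 30, the larger b and y ions risk breaking again into immonium, internal and very short ions that do little for identification. An abundant peptide might tolerate that, but near the detection limit, losing the fifth fragment could make reduced presentation in the knockout look like absence.

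A lower energy should preserve those fragments, although too little would leave the precursor intact. The optimum is unmeasured, and the heavy standard can locate it without consuming any immunoprecipitate.

I would keep 1 m/z isolation, 120,000 resolution and 250 ms, and lower the normalized collision energy to a provisional 20. Before running samples, test the standard's 3+ ion from 14 to 32 in steps of two, then fix the value that maximizes the fifth-strongest sequence-specific fragment for both light and heavy targets.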